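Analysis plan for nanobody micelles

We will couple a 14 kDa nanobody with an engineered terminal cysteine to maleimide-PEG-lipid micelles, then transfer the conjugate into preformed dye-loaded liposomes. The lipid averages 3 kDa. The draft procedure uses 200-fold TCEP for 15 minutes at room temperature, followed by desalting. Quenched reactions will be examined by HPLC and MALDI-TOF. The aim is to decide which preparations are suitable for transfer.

Acceptance will depend on lipids per protein as well as conversion. Loss of the free protein peak is insufficient, because the draft reduction may open the nanobody's internal disulfide, and protein coupled through three thiols also counts as converted.

1. We will calculate attachment number as (conjugate mass − 14 kDa) / 3 kDa, using the center of each broad MALDI peak. Masses near 17, 20 and 23 kDa will indicate one, two and three lipids.
2. We will compare the draft reduction with 5 minutes at room temperature and 15 minutes on ice, desalting each immediately. Heavy species that recede with gentler treatment will be attributed to over-reduction.
3. We will vary maleimide density by substituting methoxy-PEG-lipid at constant total PEG. The liposome starting point of 4 mol% maleimide rests on gels of one nanobody and may not suit micelles.
4. Using HPLC, we will select conditions that keep both conjugated / (conjugated + free) and the singly modified share high. Rising free protein will suggest too little reduction or maleimide.

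After transfer, we will verify binding using receptor-positive cells, receptor-negative cells and free nanobody competition.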